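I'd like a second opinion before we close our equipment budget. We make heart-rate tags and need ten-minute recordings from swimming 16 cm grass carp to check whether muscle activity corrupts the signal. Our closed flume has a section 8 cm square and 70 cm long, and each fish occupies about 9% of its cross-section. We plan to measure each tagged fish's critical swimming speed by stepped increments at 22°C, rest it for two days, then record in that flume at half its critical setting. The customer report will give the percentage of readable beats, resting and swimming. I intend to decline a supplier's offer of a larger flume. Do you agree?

What must this flume deliver? It needs to keep a tagged fish swimming steadily for ten minutes, so that working muscle has a chance to disturb the signal.

Does the fish block too much flow? At 9%, it is just under the usual 10% threshold for correction. Any small speed bias also applies to both the critical test and the recording, since you use the same fish and flume.

Could the walls suppress swimming and make the tag look too good? A 16 cm fish cruising steadily sweeps its tail across roughly a fifth of its length. That is about 3 cm in an 8 cm channel, which leaves room for normal strokes. The section is also over four body lengths long. Confinement might limit burst and glide swimming near exhaustion and lower the critical speed somewhat. Would that spoil the test? I doubt it. Half that setting should still demand regular tail beats, and you are not reporting maximum performance.

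Could something other than swimming make beats unreadable? Poor electrode contact or handling effects could, but these should also show in the resting records. Two days should be enough to recover from the stepped test. Pump noise is possible in any flume, so a larger one would not settle that.

What does the result cover? It describes readability during moderate, sustained swimming. Sprints recruit more fast muscle, but a bigger flume at half critical speed would not test those either.

I agree with declining the offer, and I am fairly confident about it. Your present flume suits this measurement, so go ahead as planned.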